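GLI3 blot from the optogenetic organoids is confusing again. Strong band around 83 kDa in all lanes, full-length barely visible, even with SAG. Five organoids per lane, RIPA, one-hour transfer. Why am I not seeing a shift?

The 83 kDa band fits GLI3 repressor, and my first suspect for the faint full-length band, at about 190 kDa, is poor transfer. However, that wouldn't explain a repressor band that stays strong with SAG, so the pathway may also be blocked. Look for less repressor and a higher ratio of full-length to repressor, since activated full-length GLI3 is unstable and may never get brighter.

- Large proteins often transfer incompletely in an hour. Use a 3 to 8% Tris-acetate gel and wet transfer overnight at 30 V and 4 °C, with 10% methanol and up to 0.05% SDS. Coomassie staining the gel afterwards will show whether large proteins stayed behind.
- If your optogenetic tool is a cyclase such as bPAC, dark activity or stray light could be driving PKA and making repressor despite SAG. With prolonged activation, cytosolic bPAC may do this as well as ciliary bPAC, so a cytosolic control lane may not shift either. Culture and harvest under red light, and compare with the parental line.
- SAG exposure may be inadequate, or responding outer cells may be diluted by the core. Try a fresh aliquot at 0.5 to 1 µM for 24 to 48 hours on smaller or halved organoids.
- Full-length GLI3 degrades readily. RIPA is fine, but add fresh protease inhibitors, keep it cold, sonicate briefly and load 30 to 40 µg by BCA, since five organoids is a variable amount.

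The quickest way to separate these is GLI1 and PTCH1 qPCR on parental and optogenetic organoids, with and without SAG, all kept dark. Induction in both points to the blot, or to light exposure in earlier runs. Induction only in the parental line implicates the construct or clone, so try a lower-expressing one or, for bPAC, the less leaky F198Y variant. No induction in either points to the SAG treatment.

On the next gel, include NIH/3T3 lysates with and without SAG as controls, provided your antibody recognises mouse. If full-length stays faint, quantify repressor against total protein on an unsaturated exposure and rely on the qPCR for pathway activity.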